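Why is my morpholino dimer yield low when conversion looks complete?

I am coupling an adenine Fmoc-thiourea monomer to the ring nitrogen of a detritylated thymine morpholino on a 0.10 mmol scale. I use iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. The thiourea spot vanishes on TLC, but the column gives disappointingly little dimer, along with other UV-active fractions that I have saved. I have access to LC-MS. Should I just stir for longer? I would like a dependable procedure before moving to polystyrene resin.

Longer stirring is unlikely to help, because your base has probably consumed part of the monomer. The thiourea first becomes a carbodiimide, which your morpholino is meant to attack. TMP looks too hindered to interfere, and it serves well with primary amines. Against another secondary amine, however, it competes effectively enough that its adducts become the major side products. Check your saved fractions for a neutral mass 107.16 Da above the thiourea.

The fix is to replace all the TMP with a large excess of N-ethylmorpholine (NEM). Simply using less TMP keeps the wrong nucleophile in the flask. NEM is a mild tertiary amine that cannot end up as a stable guanidine, and using plenty improves the yield while Fmoc stays on. DABCO also works, but it gives a dark brown precipitate with iodine.

The reagents and addition order below are established, while the amounts, timings and wash are starting suggestions.

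1. Dissolve the morpholino amine (0.11 mmol) in 2–4 mL of dry dichloromethane.
2. Add iodine (30 mg, 0.12 mmol).
3. Add NEM (127–253 µL, 1–2 mmol).
4. Put in the thiourea (0.10 mmol) last.
5. Stir at room temperature. Sample at 15, 30 and 60 minutes, and carry on until no thiourea remains.
6. Strip the solvent, extract with ethyl acetate, wash with aqueous thiosulfate, concentrate and run your column.

Your dimer's neutral mass is the sum of both partners minus 33.99 Da. A species 15.98 Da below the thiourea is the urea formed by water, and losing Fmoc takes off 222.07 Da. To tune the reaction, run small batches with about 5, 10 and 20 equivalents of NEM and settle where the yield stops rising.

On resin, keep dichloromethane because it swells polystyrene well. Do these couplings by hand, as sulfur precipitates and can block tubing, then move to the synthesizer for any phosphorodiamidate extension. Support extends only to thymine and adenine monomers and four guanidinium linkages, so pilot anything beyond that.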